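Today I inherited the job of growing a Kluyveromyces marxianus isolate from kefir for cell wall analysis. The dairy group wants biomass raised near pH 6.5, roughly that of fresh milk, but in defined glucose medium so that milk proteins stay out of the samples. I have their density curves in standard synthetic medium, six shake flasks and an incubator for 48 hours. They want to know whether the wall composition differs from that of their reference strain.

Setting the starting pH will not be enough. Ammonium consumption would probably leave these cells growing in something close to pH 3.5.

I could buffer hard, but near neutrality yeast can lag badly in only about 35 mM citrate-phosphate. Tris is no escape, since 100 mM slows growth and still fails to hold the pH. I could replace the ammonium with urea, but that drives pH up and can make baker's yeast much slower. I should not assume my isolate would be spared.

The most useful change is to supply both nitrogen sources, so that little net acid remains for a buffer to handle. My procedure for each liter will be as follows.

1. I will dissolve 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose and 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, plus any required supplements.
2. I will add 14.2 mL of 1 M disodium phosphate and 2.9 mL of 1 M citric acid. These amounts are interpolated, so the meter has the final say.
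3. I will adjust to 6.5 with either stock, make up the volume and filter-sterilize. Heat would decompose the urea.
4. I will pilot both strains in my own flasks beside ordinary unbuffered medium, comparing lag, growth rate and final density.
5. I will read supernatant pH at inoculation, halfway through and at harvest.

I expect a decline of up to roughly half a unit. However, the recipe rests on limited work with S. cerevisiae and K. lactis, so my species needs that pilot.

If lag increases, I will cut the buffer. If pH sinks too far, I will try a slightly higher start or a larger urea share, though neither fix has been tested. I will recheck with new stocks. Should the group need tighter control, I will book a titrated bioreactor.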